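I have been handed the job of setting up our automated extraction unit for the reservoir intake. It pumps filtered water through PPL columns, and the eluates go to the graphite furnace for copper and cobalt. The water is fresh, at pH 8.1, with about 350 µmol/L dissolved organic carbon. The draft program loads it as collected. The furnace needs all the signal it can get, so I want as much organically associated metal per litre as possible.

First I must bring the filtrate to a measured pH of 2 with trace-metal-grade HCl, before it reaches the column. My instinct was to protect the complexes from acid, but at pH 8.1 most ligands are charged and will carry their metals straight to waste. Protonating them should retain about four times the carbon, whichever pump or detector I use.

Does that pay for the dissociation? The gain in metal is the gain in carbon multiplied by the fold change in metal per carbon. Copper per carbon should roughly halve, leaving me twice the copper. Cobalt per carbon should hardly move, leaving me four times the cobalt.

Those factors may not transfer exactly to our reservoir, so I will program replicates and blanks at both pH values and compare corrected yields and metal/carbon ratios. I will label the results as metal extractable by PPL at pH 2, since native complexes may not survive. If the unit ever moves to mid-estuarine water, I should expect the copper benefit to vanish.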